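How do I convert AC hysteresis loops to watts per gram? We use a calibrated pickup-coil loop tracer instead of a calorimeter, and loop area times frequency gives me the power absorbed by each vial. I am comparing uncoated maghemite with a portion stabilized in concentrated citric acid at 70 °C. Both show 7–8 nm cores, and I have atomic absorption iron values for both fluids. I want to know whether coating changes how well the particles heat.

Your powers are fine, but dividing by assayed iron could create a false coating effect. Hot citric acid can leave roughly half the iron as complexes and ultrasmall fragments. Atomic absorption counts these, although they add almost no loop area.

Get the mass from DC magnetometry on each final fluid. Freeze a sealed aliquot of volume V at 250 K and sweep to about 5 T. Remove the water and holder background, then extend the straight high-field portion back to zero field. Its intercept, m₀, excludes the paramagnetic iron.

Your magnetic oxide concentration is c = m₀/(σV). Use σ ≈ 50 A·m²/kg for your core size, and SI units will give a number equal to mg/mL. Divide each vial's power by the grams of magnetic oxide it holds.

Keep atomic absorption for checking F = 0.70c/(total iron concentration). The uncoated fluid should come out near one. If it doesn't, question σ or your calibrations. The coated fluid's fraction varies by batch, so don't simply double its result. Quote F, σ with its uncertainty, field amplitude and frequency.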